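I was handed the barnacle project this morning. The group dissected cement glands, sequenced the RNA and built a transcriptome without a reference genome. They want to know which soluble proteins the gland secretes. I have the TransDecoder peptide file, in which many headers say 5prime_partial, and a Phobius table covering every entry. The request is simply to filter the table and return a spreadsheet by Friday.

Those 5prime_partial headers tell me that TransDecoder translated from the contig's edge, possibly straight through the real start codon. Any signal peptide would then lie too far in, and Phobius might label it a transmembrane helix. Even the complete ORFs could start early, so I cannot filter yet.

I will extract entries with no signal peptide and a helix beginning within 70 residues or so. For each, I will find the last methionine before the helix, drop the preceding residues and note the change. Entries lacking one remain unresolved. Then I will rerun Phobius, accept only starts that reveal a signal peptide, and add those proteins, tagged, to the existing positives. Removing proteins with leftover helices comes last.

I could be disguising real anchors, so I want homologs that start nearby, no conservation in the dropped residues, and SignalP's agreement on cleavage. My window is untested, so I will plot rescue rate against helix position to see whether it needs extending. Friday's spreadsheet will give the estimated loss avoided as rescues divided by rescues plus first-pass positives.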